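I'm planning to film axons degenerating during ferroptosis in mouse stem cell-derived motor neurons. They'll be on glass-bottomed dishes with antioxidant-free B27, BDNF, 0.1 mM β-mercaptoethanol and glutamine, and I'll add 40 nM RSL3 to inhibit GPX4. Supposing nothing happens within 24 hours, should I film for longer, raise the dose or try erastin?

All three options leave the same additives in place, one of them thousands of times more concentrated than your drug. With that imbalance, even a minor chemical effect can govern what you see. In protein mass spectrometry, for example, ordinary buffer salt can loosen a floppy protein by shielding its opposite charges from each other, so the observed shape depends on the buffer.

Your suspect is β-mercaptoethanol (BME). Intact axons might reflect its protection, which you would mistake for neuronal resistance. Erastin is a poor escape, because BME bypasses the cystine transporter that it blocks.

Less obviously, BME can also stop RSL3 from killing, despite the downstream target and the antioxidant-free B27. It may mop up radicals, but that's unproven, and reports from different labs don't all agree. Check on sister cultures with and without BME, changing all the medium and matching the drug diluent. Make sure vehicle-treated neurons cope, then titrate RSL3 twofold from about 2 µM to below 1 nM. If BME is responsible, removing it should reveal killing that 1 µM ferrostatin-1 prevents. In that case, film without BME at a dose from that curve.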